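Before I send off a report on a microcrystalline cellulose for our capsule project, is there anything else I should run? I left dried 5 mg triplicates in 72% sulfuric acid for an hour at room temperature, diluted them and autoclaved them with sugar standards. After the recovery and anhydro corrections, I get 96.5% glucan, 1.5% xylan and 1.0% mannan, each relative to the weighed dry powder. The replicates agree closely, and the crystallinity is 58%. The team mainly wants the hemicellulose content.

You can send it. Your sugars account for 99% of the powder you weighed, so hydrolysis was essentially complete.

An hour sometimes fails with coarse, agglomerated grades. Part of the cellulose stays solid, the total falls short, and hemicellulose takes an exaggerated share of the recovered sugars. That is when ball-milling and a four-hour swell at room temperature are worth trying. Neither crystallinity nor a total scaled to 100% would have excluded the problem, but your balance against dry mass does. There is no substantial missing glucan for a longer swell to release.

Finish in the ordinary way. Report hemicellulose as xylan plus mannan, which is 2.5% of dry mass, and list all three polymers with their replicate standard deviations and the 99% total. State the swelling time, temperature and autoclave conditions. Include the calculation: 100 × concentration × hydrolysate volume × dilution factor × anhydro factor, divided by the product of dry mass and fractional standard recovery. Give the factors as 0.90 for hexoses and 0.88 for pentoses. Keep the one-hour swell for this product.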